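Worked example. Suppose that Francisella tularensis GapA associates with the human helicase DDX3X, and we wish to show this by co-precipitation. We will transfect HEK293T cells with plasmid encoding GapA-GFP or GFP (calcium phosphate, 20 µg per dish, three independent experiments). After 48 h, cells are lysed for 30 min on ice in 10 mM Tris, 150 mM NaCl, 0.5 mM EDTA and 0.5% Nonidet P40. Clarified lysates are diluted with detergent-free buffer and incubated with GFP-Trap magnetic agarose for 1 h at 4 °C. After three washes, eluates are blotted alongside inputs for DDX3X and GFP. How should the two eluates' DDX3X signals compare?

GFP-Trap captures GFP from both lysates, so the comparison asks whether attaching GapA brings down additional endogenous DDX3X. The mild non-ionic detergent, near-physiological salt and short, cold incubation should release cytoplasmic DDX3X while preserving a reasonably stable association. Diluting the detergent makes binding gentler still.

One concern is that DDX3X, an abundant RNA-binding protein with disordered ends, could stick to GFP or the beads and mimic an interaction. However, the GFP-only sample contains the same tag, nanobody and matrix and receives the same washes, so it measures that background directly. To create false enrichment, such sticking would have to be substantially greater in the fusion sample. With matched lysate and bead amounts, that is unlikely. Free GFP also usually expresses at least as well as a bacterial fusion protein, making the control conservative. The DDX3X inputs and the GFP blot will reveal any imbalance.

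A second consideration is that the lysates are not treated with nuclease, and proteins of the GAPDH family can bind RNA. Shared RNA could therefore contribute to DDX3X recovery. This would matter for a claim of direct binding, but it does not change the expected bands for the association supposed here.

The GapA-GFP eluate should therefore show a clearly stronger DDX3X band, at about 73 kDa, while the GFP eluate should show little or none. The inputs should contain similar amounts of DDX3X, and the GFP blot should confirm capture of both baits, at about 27 kDa for GFP and roughly 63 to 65 kDa for the fusion. That pattern supports a GapA-dependent association with DDX3X, whether direct or within a larger complex.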